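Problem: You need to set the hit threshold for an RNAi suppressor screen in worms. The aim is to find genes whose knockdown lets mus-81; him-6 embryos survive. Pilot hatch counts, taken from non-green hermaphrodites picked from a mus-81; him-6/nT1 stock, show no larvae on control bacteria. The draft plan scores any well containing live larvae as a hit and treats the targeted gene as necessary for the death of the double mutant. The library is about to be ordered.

The zero baseline comes entirely from mothers descended from an nT1 stock. Although they lack the balancer, that ancestry can exaggerate lethality. Both mus-81; him-6 and slx-1; him-6 typically leave about one survivor per five or six eggs when derived through hT2. A hit in the planned screen might therefore relieve something peculiar to the stock and say little about DNA repair. A larger pilot would not detect this.

Remedy: Establish the baseline again before setting a threshold.

1. Build mus-81/hT2; him-6 from mutations outcrossed at least four times, and freeze it early.
2. Measure hatching on control RNAi, using non-green L4 daughters of green mothers.
3. Check that genotyped homozygotes can propagate without the balancer, and that a second allele behaves similarly.
4. Define hits as reproducible increases in hatch fraction beyond the spread of the controls. The mere presence of larvae will no longer distinguish a hit.

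The discrepancy is unexplained, and strain background may contribute, so compare both stocks yourself. Use a live-or-dead screen only for a genotype whose complete lethality holds through a different balancer or unbalanced parents.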